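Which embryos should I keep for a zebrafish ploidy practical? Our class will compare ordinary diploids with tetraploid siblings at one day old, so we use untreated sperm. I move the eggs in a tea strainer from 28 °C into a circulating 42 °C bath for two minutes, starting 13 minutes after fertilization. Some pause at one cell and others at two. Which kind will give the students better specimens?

Keep both, provided they resume regular cleavage. Either can develop normally, and the type of pause will not tell you which ones will. What matters more is what the egg was doing when you heated it. Yours are caught with their pronuclei still converging, when heat is badly tolerated. Dip them at about 18 minutes instead, in the roughly two-minute lull after fusion and ahead of mitosis. That timing comes from limited work and may shift locally, so rehearse with siblings at 13, 16, 18, 20 and 22 minutes and compare their appearance the next morning.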